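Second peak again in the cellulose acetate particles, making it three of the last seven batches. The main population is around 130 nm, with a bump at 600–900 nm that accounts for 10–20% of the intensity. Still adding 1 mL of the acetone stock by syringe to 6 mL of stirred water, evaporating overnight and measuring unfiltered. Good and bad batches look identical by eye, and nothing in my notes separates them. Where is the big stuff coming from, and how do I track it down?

My best bet is aggregation during the overnight evaporation. Airflow and temperature vary without making it into your notes, and polymer that dries at the receding meniscus can wash back in. Next is the injection, where a changing tip position or a last hanging drop can make a few coarse particles. If you add dropwise by hand, note the tip height and stirrer speed each time, since in a few briskly stirred millilitres, drops released at the surface can mix several times more slowly than drops falling a few centimetres. Third is incompletely dissolved stock, since cellulose acetate can leave nearly invisible gels. DLS weights large particles heavily, so it may be very little material.

First, rerun a bad batch three times in a clean cuvette, alongside a blank of your water. If the bump comes and goes or the blank shows spikes, suspect dust or a few stray aggregates. If it persists, pass some through a rinsed 0.45 µm filter. It should vanish while the 130 nm peak stays, and its return by the next day would mean ongoing aggregation.

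The most useful test is to measure each new batch ten minutes after injection and again after evaporation, diluting the early aliquot tenfold in filtered water so acetone doesn't skew the size. Run at least six, since the fault is intermittent, making half with stock passed through 0.45 µm PTFE.

If the bump only appears overnight, look for a ring on the glass. Use identical vials, pierced foil, gentle stirring and a fixed time, or remove the acetone on a rotary evaporator at about 30 °C. If it's there immediately, but only with unfiltered stock, dissolve overnight and filter routinely. If it's there immediately with either stock, clamp the needle below the surface, inject at a fixed rate, ideally by pump, and use a fresh needle each time. Compare that with dripping from a clamped 2–3 cm above the liquid at the same brisk stirring, as either could work better in your vial.

Should it survive all that, halve the polymer concentration or, if your application allows, add 0.1% poloxamer 188 to the water. You can probably rescue the existing batches by filtering or spinning at about 2,000 g for ten minutes and keeping the supernatant. Dry and weigh a portion before and after to see what you lose.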